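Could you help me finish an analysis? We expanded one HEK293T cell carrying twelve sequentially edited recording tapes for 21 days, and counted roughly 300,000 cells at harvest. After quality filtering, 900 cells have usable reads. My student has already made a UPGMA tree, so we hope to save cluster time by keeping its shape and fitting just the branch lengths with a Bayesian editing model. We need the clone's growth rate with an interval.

The shape you want to keep was obtained by clustering, and the model would be unable to correct its mistakes. Misplaced cells share few leading edits, which may force divisions toward the start. Growth can come out more than twice too high. I would proceed this way.

1. Run SciPhy in BEAST 2 with both topology and times free. Give each tape its own rate, allow unequal insertion probabilities, and fix the origin at 21 days. Budget roughly two weeks, or subsample randomly and accept less precision.

2. If cluster time rules that out, make sure your student used order-aware distances, then scale all branches by 21/root height. Fit a birth-death-sampling model to those fixed times. The dates may run early, and the interval ignores tree uncertainty.

3. Estimate the sampling fraction, and compare with a run fixed at 0.003. Filtering may make the counted fraction misleading.

4. Report r, birth minus death, with its 95% interval.

5. Since these approaches have had little comparative testing, check exp(21r) against 300,000 and ln(2)/r against your line's doubling time.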